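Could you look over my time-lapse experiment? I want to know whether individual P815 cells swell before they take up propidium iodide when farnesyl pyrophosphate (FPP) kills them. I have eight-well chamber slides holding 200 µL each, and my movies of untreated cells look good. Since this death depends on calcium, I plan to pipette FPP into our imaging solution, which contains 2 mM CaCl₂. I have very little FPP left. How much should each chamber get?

You will probably need severalfold less if you hold back the calcium until the cells have met the lipid. FPP can precipitate in a solution like yours, even when it comes from a calcium-free stock.

Wash the cells twice in calcium-free PBS. Let them settle in 160 µL of 0.9% NaCl containing 2.5 µg/mL propidium iodide, and take baseline images. Gently mix in 40 µL of 5× FPP in saline, then film for 10 minutes, during which no new nuclei should light up. Now mix in 4 µL of 100 mM CaCl₂, giving about 2 mM. Call that time zero and film for an hour. Stagger the chambers so that all get the same delay.

Try 9, 12, 18 and 30 µg/mL. With calcium present from the outset, you should budget for roughly 30–60 µg/mL. Reserve chambers for FPP alone and calcium alone.

Other buffer ingredients may account for part of the saving, so also film a saline chamber given calcium first, and look for deposits in brightfield.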